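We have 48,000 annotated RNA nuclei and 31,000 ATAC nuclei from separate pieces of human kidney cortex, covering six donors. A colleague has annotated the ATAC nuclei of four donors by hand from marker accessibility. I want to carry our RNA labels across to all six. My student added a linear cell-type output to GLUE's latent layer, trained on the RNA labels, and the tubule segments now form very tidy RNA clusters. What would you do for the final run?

I would plan on plain GLUE followed by a 30-neighbor classifier fitted to the RNA embedding. Your student's addition rewards tidy RNA clusters, but it tends to make GLUE's ATAC calls worse, even for shared types. To check it, train with loss = GLUE loss + λ × RNA cross-entropy, including λ = 0, with identical seeds and the same neighbor readout. Score mean per-type recall on the hand-annotated ATAC nuclei of shared types. Choose λ on two donors and evaluate on the other two. Keep the addition only if it beats zero by more than the variation between runs.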